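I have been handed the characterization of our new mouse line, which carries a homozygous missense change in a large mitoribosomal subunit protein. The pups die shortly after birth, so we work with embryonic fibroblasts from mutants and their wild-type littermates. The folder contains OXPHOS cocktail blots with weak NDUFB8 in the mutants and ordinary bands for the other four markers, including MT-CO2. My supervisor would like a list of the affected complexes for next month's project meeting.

I should blot COX4 and measure respiratory chain enzyme activities before writing that list. My only view of complex IV is MT-CO2, and in fibroblasts with faulty mitoribosomes that protein can stay at control levels while other subunits and activity fall. Neither its mitochondrial origin nor the lethal phenotype guarantees a drop, so these cells could have a combined deficiency.

COX4 is nuclear-encoded and runs at about 17 kDa, close to NDUFB8. I will give it its own membrane and normalize to total protein. Several wild-type lines will define my control ranges.

If complex IV activity is below range, I will list it as deficient, whatever MT-CO2 shows. Reproducibly low COX4 will mean reduced abundance. I can list the complex as unaffected only if activity and several subunits are normal. For now, the entry is "undetermined."

The evidence for this discrepancy is thin and comes from human cells. I don't know how often it occurs in mice, or whether COX4 will be more sensitive there, which makes the activity assay my most important addition.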